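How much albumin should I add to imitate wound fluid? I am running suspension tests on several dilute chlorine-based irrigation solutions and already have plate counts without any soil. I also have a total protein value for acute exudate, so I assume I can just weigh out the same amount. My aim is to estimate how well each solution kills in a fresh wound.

Composition matters more than total protein, probably because exudate's peptides consume chlorine more readily than albumin. Low albumin alone exaggerates killing, while albumin with erythrocytes can hide it.

Suspend your bacteria in sterile pH 7.2 broth containing, per litre, 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride. Mix one part with one part 3 g/L albumin, wait two minutes, and add eight parts product. The resulting 2 g/L peptone and 0.3 g/L albumin approximate equally diluted acute exudate. Evidence is limited, so check against real exudate if possible.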